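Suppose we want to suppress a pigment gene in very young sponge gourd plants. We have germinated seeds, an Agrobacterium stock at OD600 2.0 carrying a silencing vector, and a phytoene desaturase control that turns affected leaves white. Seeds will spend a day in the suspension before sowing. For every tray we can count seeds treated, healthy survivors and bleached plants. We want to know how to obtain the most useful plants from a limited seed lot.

A seed becomes useful only if it grows well and is silenced. At bacterial density d, the yield is therefore Y(d) = H(d) × S(d), where H is the fraction growing well and S is the fraction of those silenced.

With very few bacteria, delivery limits S. A long soak gives ample contact, however, and delivery cannot improve indefinitely. Further bacteria may stress the seedling or provoke defences, reducing H or S. That mechanism is unproven, but silencing after prolonged seed exposure often does peak at low density. Borrowing the leaf-infiltration value of 1.0 can lose most of the attainable yield.

We should therefore search around 0.4, although the sponge gourd optimum must be measured. Dilution conserves cells, so stock volume = final volume × d ÷ 2.0. Bringing 2, 4, 6, 8 and 10 mL of stock to 20 mL gives densities from 0.2 to 1.0. Soak replicate batches for one day without additional treatments, with matched empty-vector batches to expose false bleaching. Choose the highest Y, then measure knockdown strength by RT-qPCR.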